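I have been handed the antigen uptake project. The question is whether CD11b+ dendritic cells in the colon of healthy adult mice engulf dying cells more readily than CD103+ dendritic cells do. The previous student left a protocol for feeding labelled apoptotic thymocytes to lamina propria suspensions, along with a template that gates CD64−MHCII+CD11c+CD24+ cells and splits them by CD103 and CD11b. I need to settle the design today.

I should add CD14 and CD26 and score uptake separately in CD14−CD26+ dendritic cells (DCs), CD14+CD26+ DCs and CD14+CD26− macrophages. Around 30% of the inherited CD103−CD11b+ gate will be CD14+, and part of that is macrophages with no CD64, F4/80, CD88 or CX3CR1 to give them away. They readily eat apoptotic cells, so I could easily credit their appetite to DCs. Could I simply drop everything CD14+? No, because I would lose real DCs too. I will plot the two markers together and compare only the two CD26+ populations with the CD103+ DCs.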